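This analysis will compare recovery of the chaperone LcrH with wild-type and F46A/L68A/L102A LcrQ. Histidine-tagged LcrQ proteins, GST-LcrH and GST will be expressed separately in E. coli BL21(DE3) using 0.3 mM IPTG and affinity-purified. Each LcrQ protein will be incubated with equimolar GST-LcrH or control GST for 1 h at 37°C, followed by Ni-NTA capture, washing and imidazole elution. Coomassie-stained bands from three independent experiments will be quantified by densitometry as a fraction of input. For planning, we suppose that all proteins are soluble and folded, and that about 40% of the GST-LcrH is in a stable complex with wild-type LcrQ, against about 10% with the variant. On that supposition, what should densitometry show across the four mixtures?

Densitometry should show roughly 40% of input GST-LcrH recovered with wild-type LcrQ, roughly 10% with the variant, and little or no GST with either. Capture and washing losses may lower both recoveries while leaving a difference of about fourfold. The LcrQ bands should be similar in all four eluates, since both proteins carry the histidine tag.

Direct sticking of GST-LcrH to the resin would have to retain a sizeable share of input to obscure this difference. That is unlikely for a soluble, folded protein without a histidine tag after washing, and any trace would be shared by both mixtures. We will therefore read this pattern as showing that the three substitutions together weaken LcrH binding.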